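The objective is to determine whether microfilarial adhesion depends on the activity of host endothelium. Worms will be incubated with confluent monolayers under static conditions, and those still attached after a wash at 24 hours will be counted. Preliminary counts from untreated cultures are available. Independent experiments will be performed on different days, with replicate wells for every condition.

The primary contrast will be unfixed, azide-inactivated cells against live cells. Aldehyde-fixed cells are unsuitable because their modified surface can capture upwards of ten times as many worms. Laboratories have had mixed outcomes, so a secondary contrast will measure this locally.

Inactivation will use the lowest effective sodium azide dose compatible with confluence, for two hours at 37°C, followed by five warm buffered saline washes. Serum will be constant across conditions.

Eligibility for analysis rests chiefly on documented inactivity and full coverage, both after washing and at 24 hours, since recovery would bias the result toward equivalence. Normal worm motility and low counts in coated cell-free wells are also required.

Each experiment will yield one value, d = ln(treated count/live count). The 90% limits for the ratio will be exp[mean(d) ± t × SD(d)/√n], for n experiments and n − 1 degrees of freedom. Sample size will be based on the primary contrast. Limits within 0.8 to 1.25 will indicate that ongoing metabolism is unnecessary. A clear reduction beyond this margin will suggest dependence, and nonsignificance alone will be inconclusive.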